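Dear colleague,

A fisheries analyst naturally assumes that a boat visiting port will transmit a position there, and divides its track into trips accordingly. But transmitters can fall silent near harbour. Those visits go uncounted, neighbouring trips fuse, and voyages look longer than they were.

A biochemist cataloguing the proteins on algal oil droplets likewise expects each to be enriched in the droplet fraction. Yet an abundant, true coat protein can fail that test, possibly because some is shed into the controls. Both workers demand a credential that some real cases lack.

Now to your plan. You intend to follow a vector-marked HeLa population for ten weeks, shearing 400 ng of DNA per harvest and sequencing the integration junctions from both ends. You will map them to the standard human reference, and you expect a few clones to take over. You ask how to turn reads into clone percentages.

Any pipeline must decide which reads count, and a fixed entry requirement loses unusual cases wholesale. The customary one is 95% whole-read identity in BLAT. Identity is your harbour signal or enrichment score, and a clone's reads, sharing one flank, can all fail together, probably where the line differs from the reference. As missed visits lengthen the remaining trips, a missing clone swells its rivals. You could name the wrong winner.

That cutoff can silently erase even a dominant site, so align with BWA-MEM without it. Require an exact match for the first three genomic bases after the vector, at least 60 aligned bases, and high mapping quality in repeats. Test the settings on clones of independently measured copy number.

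Neither story would warn you that big clones also run out of distinct shear lengths, and read low even after statistical correction. Put a unique molecular identifier (UMI) in your linker, and divide each site's distinct UMIs by the total over all sites.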